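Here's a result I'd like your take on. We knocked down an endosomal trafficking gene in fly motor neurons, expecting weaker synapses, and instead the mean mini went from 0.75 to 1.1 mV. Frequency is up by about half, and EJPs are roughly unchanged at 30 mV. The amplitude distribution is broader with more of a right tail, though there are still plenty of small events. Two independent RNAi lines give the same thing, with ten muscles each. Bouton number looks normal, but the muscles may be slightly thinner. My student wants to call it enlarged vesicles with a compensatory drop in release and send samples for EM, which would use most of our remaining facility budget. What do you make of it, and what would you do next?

I'd hold off on EM. Thinner muscles have higher input resistance, which enlarges minis and lifts small ones above the noise, raising apparent frequency. Enlarged vesicles remain plausible, but compensation is so far only inferred from dividing by that mini.

1. Compare input resistance, resting potential and muscle size, then measure minis under voltage clamp. Normal currents would implicate the muscle.
2. If currents are larger, try TTX, then calcium-free saline with EGTA. Losing the tail suggests multiquantal events, though keeping it doesn't exclude them.
3. Stain for GluRIIA and VGLUT to check receptors and vesicle loading.
4. Test for reduced release by counting failures in low calcium. With about 80% failures, the first evoked amplitude peak also gives the single-vesicle size.

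If large mini currents persist with normal receptors, and that peak is also enlarged, EM is worth the money. One RNAi line and its control, three larvae each, measured blind, would be a sensible start.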